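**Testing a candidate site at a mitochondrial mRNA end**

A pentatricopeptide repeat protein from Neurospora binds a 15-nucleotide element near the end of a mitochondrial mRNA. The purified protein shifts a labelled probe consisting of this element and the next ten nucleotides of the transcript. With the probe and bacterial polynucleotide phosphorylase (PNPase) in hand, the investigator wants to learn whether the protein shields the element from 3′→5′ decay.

Make a new RNA that ends 0–1 nucleotides after the element, with a 3′ hydroxyl. Even an eight-nucleotide tail can let PNPase engage and digest through a bound site, probably by displacing the protein. Preincubate, digest, and measure full-length survival against a protein-only lane, expecting no shorter band. Confirm that PNPase degrades the RNA when BSA replaces the protein. Map boundaries separately, using a tailed RNA and Dis3. Evidence for the tail effect is limited and laboratories differ, so check it by digesting the original probe alongside.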